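When a procedure reaches only part of its target, the untouched part can distort our view of the whole.

Neuroanatomists inject tracer to find mouse cortical neurons that send axons to lower brain regions. Small injections leave the oldest group unmarked, so treating all unmarked cells as a different class can invert the apparent order of birth.

Cell biologists electroporate mast cells and measure secretion from entire wells. Cells that receive no plasmid secrete as before, hiding the gene's effect, which a day of antibiotic selection can uncover. In both fields, coverage is easily assumed and seldom complete.

**Exercise**

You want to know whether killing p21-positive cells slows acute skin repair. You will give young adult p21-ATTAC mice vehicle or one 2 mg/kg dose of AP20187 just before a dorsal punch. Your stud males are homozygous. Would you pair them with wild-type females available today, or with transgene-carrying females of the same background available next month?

**Solution**

The experiment depends on how thoroughly the drug kills. Spared cells would be overlooked like the unmarked neurons, and would keep functioning like the plasmid-free mast cells. Normal healing could then be mistaken for evidence that the population does nothing.

Wild-type mothers give only heterozygotes, in which this regimen can fail despite delaying closure in homozygotes. One copy probably makes too little caspase. You cannot select responsive cells in a wound as you can in a dish, so improve coverage by breeding.

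Wait for the carrier females. If heterozygous, they will give half homozygotes, identifiable by genomic qPCR, for use in both groups. Keep the early dose, since p21 is translated from stored mRNA from about 90 minutes after injury. Because outcomes differ among laboratories, confirm depletion with p21 protein staining at 24 hours, scoring dermis apart from epidermis, and judge closure over days 1–3.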